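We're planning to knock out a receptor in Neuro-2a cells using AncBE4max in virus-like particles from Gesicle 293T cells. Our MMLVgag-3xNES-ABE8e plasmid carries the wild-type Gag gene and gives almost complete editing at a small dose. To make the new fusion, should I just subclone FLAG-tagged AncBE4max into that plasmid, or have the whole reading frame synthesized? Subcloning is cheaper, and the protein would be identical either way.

Identical proteins can be supplied in different amounts. With this editor and producer line, native Gag coding sequence limits editor content, so a straight subclone can make AncBE4max look weaker than it is. The piece worth synthesizing is a human-codon-optimized Gag for the fusion. It roughly doubles the editor in a preparation and increases editing in cultured mouse cells, at best severalfold.

Produce native and recoded versions side by side. Seed 5 × 10^6 cells per T75 and transfect 4,400 ng guide plasmid, 3,375 ng unchanged Gag-Pol helper, 1,125 ng fusion and 400 ng VSV-G. Measure FLAG and p30 by ELISA, then test independent preparations at several sites using nonsaturating doses. Any gain could reflect fuller particles or more editor-bearing ones, so match by p30 if that distinction matters to you.

Your ABE8e construct already does its job and should keep its native Gag. For AncBE4max, make the cheap subclone as your control and order the recoded Gag fragment for a second construct.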